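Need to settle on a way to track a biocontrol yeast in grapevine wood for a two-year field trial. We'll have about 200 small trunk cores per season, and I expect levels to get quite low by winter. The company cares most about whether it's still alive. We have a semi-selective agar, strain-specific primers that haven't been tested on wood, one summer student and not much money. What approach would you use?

I'd use culture, with broth enrichment for low levels and PCR only to confirm identity. That shows the yeast is alive, and colony PCR avoids wood inhibitors. Direct qPCR also detects dead cells, and viability dyes are unreliable in wood.

Remove the bark, sterilize the borer between vines, keep cores cool and process within 48 hours. Weigh and finely chop each, shake in 2 to 5 mL of saline with 0.05% Tween 80 for 30 minutes, and plate 200 µL in duplicate plus a tenfold dilution. Incubate at 25°C for 3 to 7 days. Add broth containing your selective agents to the remaining wood and liquid, and streak it after 3 to 5 days if the plates are negative. Confirm three to five colonies per positive core, fewer once morphology proves reliable.

Before starting, spike untreated cores with roughly 10, 100 and 1,000 cells to check recovery, and test the primers against native vineyard yeasts. Spikes won't reveal cells trapped inside the wood, which can turn a low count into a blank plate. Brief bead beating may free more, so if you can borrow a beater, compare it with shaking on equal weights from a few treated cores. Include untreated vines at every sampling.

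Report the percentage of vines with live yeast, plus CFU per gram where countable. Your student will be gone by winter, so use enrichment alone then if hands are short. If molds overrun the plates, try adding dichloran, after checking your strain tolerates it. Freeze some suspension in case you later want qPCR.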